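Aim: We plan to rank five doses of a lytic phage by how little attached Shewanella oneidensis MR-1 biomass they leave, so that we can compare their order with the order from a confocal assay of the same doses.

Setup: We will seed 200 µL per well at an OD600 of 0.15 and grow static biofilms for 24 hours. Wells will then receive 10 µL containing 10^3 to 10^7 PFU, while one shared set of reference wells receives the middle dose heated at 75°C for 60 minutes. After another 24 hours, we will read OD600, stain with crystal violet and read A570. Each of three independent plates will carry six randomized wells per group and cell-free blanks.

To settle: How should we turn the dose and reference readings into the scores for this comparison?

Our comparison needs only the order of the five doses, and every dose on a plate shares the same reference. Subtracting that reference, or dividing by it as long as it is positive, cannot change their order within the plate.

That removes most of our worries about the heated phage. Some particles might survive 75°C, and the heated lysate still carries protein, DNA and nutrients that could alter attachment. It also matches only the middle dose. These things would matter if we claimed a percentage reduction caused by infection, but here they move the common yardstick without reordering anything. Division could still cause a small problem when we pool plates, because a plate with an unusually low reference would gain extra weight.

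Dividing each well by its OD600 is more dangerous, since that denominator changes with dose. The phage will lyse suspended cells, while cells released from the biofilm may add to the turbidity and resistant cells may regrow. A dose that leaves little biofilm but clears the liquid could then score worse than one that leaves more biofilm under a cloudy culture. We seed all wells alike, so there is no starting difference for this ratio to correct.

Lysed cells can also leave DNA and debris on the plastic, where they bind crystal violet. Our reading therefore represents retained material, living or dead, and could honestly disagree with a confocal measure of intact cells. No arithmetic with the shared reference would remove that difference. Randomized wells guard against position effects, and the cell-free blanks account for dye held by the plastic and medium.

We will score each dose by subtracting its plate's mean blank from A570, averaging the six wells, and then averaging the three plate means equally. The lowest score ranks first, with the heated reference and OD600 reported alongside as context. We can be confident that this scoring fits the aim, though neighbouring doses may prove indistinguishable because the phage multiplies over 24 hours. Where two doses swap places between plates, we will treat their order as unresolved when comparing it with the confocal ranking.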